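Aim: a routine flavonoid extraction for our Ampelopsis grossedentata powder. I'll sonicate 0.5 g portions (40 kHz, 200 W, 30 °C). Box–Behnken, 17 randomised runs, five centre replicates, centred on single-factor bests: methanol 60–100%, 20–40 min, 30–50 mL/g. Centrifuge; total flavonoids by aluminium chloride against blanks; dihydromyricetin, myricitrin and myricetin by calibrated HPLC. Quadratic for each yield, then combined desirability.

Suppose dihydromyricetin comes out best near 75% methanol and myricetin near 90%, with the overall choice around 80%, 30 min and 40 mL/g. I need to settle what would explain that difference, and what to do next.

The two structures give you a reason to expect different solvent optima. Myricetin has a C2–C3 double bond, making it flat, well stacked in the solid and very poorly soluble in water. Dihydromyricetin is saturated there, so it is puckered and more readily dissolved in aqueous mixtures. Water also swells the leaf powder and helps solvent get in, which explains why neither compound need peak in pure methanol.

One alternative is that dihydromyricetin oxidises to myricetin during sonication. It is so abundant in this plant that converting even a percent or so could noticeably raise the myricetin yield. However, oxidation is favoured by heat, alkali and long exposure, and to create your pattern it would have to be appreciably faster in 90% methanol than in 75%. That is unlikely over half an hour with the bath held at 30 °C.

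The quadratics could also misplace the optima. To spoil your choice, the true response would need a sharp bend that the model smooths over, whereas extraction yields usually change gently over ranges like these. More decisively, 80%, 30 min and 40 mL/g is your centre point, so you will already have measured it five times. The individual peaks may be uncertain by several percentage points of methanol, but the yields at your chosen setting hardly depend on the model.

The likeliest explanation is therefore ordinary solvation, with dihydromyricetin favouring more water and myricetin more methanol, and 80% is a sensible compromise. Next, extract about three fresh portions at 80% methanol, 30 min and 40 mL/g, and compare total flavonoids and each HPLC yield with their prediction intervals. If they agree, adopt those conditions as the routine method, moving towards 90% only if myricetin becomes your main target.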